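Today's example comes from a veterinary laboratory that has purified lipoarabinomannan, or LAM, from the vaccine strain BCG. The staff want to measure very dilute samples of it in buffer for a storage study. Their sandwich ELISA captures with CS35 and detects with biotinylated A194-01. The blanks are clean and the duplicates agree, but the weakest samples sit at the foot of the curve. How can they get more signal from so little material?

Most people would add more antibody and handle the LAM gently, hoping that its lipid-driven aggregates will favor multivalent binding. But both antibodies recognize arabinan termini, and perhaps a third of those carry succinate esters that probably obstruct binding. Extra antibody cannot uncover them.

Instead, remove the esters with mild base, which spares the glycosidic bonds. Add an equal volume of 0.5 N NaOH, try two hours at 37 °C, neutralize with equimolar acid, and desalt. Treat standards and samples alike. The curve may then saturate with roughly a tenth as much LAM.

You also lose the anchor's fatty acids. That would hurt if the LAM had to stick to polystyrene, but here CS35 holds it.

The evidence is narrow and unmasking is an inference, so check your BCG material first. Give a control portion premixed acid and base, process it identically, and match the two by recovered carbohydrate. Titrate both and divide the native EC50 by the treated EC50. For those weakest samples, also establish the detection limit from the blank mean plus three standard deviations.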